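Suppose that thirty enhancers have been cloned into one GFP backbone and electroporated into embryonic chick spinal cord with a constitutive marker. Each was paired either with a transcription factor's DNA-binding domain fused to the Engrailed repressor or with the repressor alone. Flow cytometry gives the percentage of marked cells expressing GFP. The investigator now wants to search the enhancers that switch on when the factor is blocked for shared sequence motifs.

A motif search depends on its input list. Selecting every significant increase can fill that list with bystanders, because a dominant-negative fusion may lift even unrelated enhancers about two- to fourfold. The resulting motifs may then describe active enhancers generally. The repressor-only control does not remove this rise, and an enhancerless reporter can be too silent to reveal it.

Before searching, test at least one enhancer from an unrelated spinal cord cell type, in the same backbone, under both effectors. It must give countable signal, and the factor must not specifically control it or its cell type. Use about four biological replicates in each of two experiments.

For each reporter, calculate F as the mean percentage positive with the fusion divided by that with the repressor alone. Then calculate S = F(candidate) / F(reference). Admit a candidate to the search only if it rises significantly and S clearly exceeds 1 in both experiments.

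The two- to fourfold estimate rests on little evidence, so rely on your own reference. Even admitted enhancers may respond indirectly.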